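Hydrochloric acid in methanol is meant to take a protecting group off a phenol. On a very electron-rich brominated ring, it can also remove the bromine or swap it for chlorine, probably because acid makes bromination reversible. The chemist collects three compounds instead of one.

Similarly, a bulky tag is meant to reveal extra sulfur on a protein. It can also separate subunits joined by polysulfide treatment, probably by cleaving their link, so the gel understates crosslinking. Both steps perform more chemistry than was ordered. Keep them in mind when booking a job like this.

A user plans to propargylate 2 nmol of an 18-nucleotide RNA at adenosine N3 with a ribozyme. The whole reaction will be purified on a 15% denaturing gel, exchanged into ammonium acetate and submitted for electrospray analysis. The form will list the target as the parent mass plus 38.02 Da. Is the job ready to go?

Here too, a labile compound is seen only after a treatment that can remodel it. The alkylated adenine stands where the brominated ring and sulfur link stood, and gel purification replaces the acid or tag. We would report the target missing from a successful reaction.

Purified N3-propargylated RNA reads +28.03 Da, probably because the ring opens to a +56.03 Da formamide and then deformylates. There is no need to change reagents, since the product remains clickable. Instead, list +28.03 for the purified sample, and bring unmodified RNA and a fresh crude aliquot, listing +38.02 for the latter. Confirm the alkyne with biotin azide and a gel shift, because a digest's 260 nm trace may show no new peak.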